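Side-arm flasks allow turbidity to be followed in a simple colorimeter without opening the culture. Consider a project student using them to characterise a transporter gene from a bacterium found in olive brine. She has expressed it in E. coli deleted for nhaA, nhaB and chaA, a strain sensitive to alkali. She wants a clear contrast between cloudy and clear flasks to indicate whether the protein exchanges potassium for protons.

That contrast depends chiefly on withholding added potassium. With the conventional 87 mM KCl, even the vector-only flask clouds at pH 8.0, because potassium helps the host withstand alkali. At pH 8.5 it stays clear, but so may a flask containing a working antiporter. The remedy is to keep pH 8.0 and rely on the potassium already in the nutrients.

Dissolve 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid per litre, adjusting the pH with Tris base alone. Grow starters without added KCl at pH 7.0 to the equivalent of OD600 1.0, and dilute them a hundredfold. Measure after 24 hours at 37 °C, since rescued cells may start slowly.

These conditions are not widely tested, so controls must justify them. Every strain should grow at pH 7.0. At pH 8.0, an established K⁺/H⁺ antiporter should grow, whereas vector-only and Na⁺(Li⁺)-only strains should not. Otherwise, find the mildest pH between 7.5 and 8.5 that separates them. Repeat negatives with 87 mM KCl, and verify positives in everted vesicles.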